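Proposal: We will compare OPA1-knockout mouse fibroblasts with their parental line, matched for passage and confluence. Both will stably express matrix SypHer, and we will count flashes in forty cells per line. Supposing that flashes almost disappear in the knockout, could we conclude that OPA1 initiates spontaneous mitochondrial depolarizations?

Review: The claim concerns an event, but the measurement concerns its consequence. A perturbation that separates the two makes the event seem to vanish. Leukaemia cells given an inhibitor of protein lipidation, for instance, look undifferentiated although their gene programme proceeds, probably because their markers cannot reach the surface.

Your marker is the flash, a pH response to depolarization. Losing OPA1 can nearly abolish that response at a normal depolarization rate, understating activity about twentyfold. You might credit OPA1 with starting events that occur perfectly well without it. Not every laboratory finds this, so it needs testing here.

Please image 20 nM TMRM simultaneously with SypHer, at least every second, since separate dishes cannot show which voltage drops flash. Select events from TMRM alone. Report their frequency and their coupling, the fraction with a flash, checking that parental coupling reaches about 90%. Repeat both measures after restoring OPA1, and claim a role in initiation only if depolarization frequency itself changes.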